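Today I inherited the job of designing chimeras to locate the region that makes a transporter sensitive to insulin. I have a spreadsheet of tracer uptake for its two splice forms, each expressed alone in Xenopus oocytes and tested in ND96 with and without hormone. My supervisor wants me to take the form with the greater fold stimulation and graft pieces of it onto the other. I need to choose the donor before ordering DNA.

I could pick the wrong donor from this sheet. With the oocyte's own receptor, ND96's 2 mM K⁺ can bury large responses and flip their order.

First I'll repeat insulin treatment and uptake with NaCl substituted for the KCl, beside normal ND96, provided transport survives the swap. Each buffer gets untreated and water-injected controls. I'll compare background-corrected treated/basal and treated − basal, since the baselines may shift differently.

If the increments match and only the ratios differ, my chimeras might merely map basal activity. The order can wait, and any donor I choose is the stronger responder only in that buffer.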